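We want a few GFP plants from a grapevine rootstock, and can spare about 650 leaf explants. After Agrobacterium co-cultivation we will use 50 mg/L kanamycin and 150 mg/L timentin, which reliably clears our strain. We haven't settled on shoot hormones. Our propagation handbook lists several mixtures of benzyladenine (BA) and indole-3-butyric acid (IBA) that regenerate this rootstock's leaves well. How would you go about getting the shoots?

Bacterial overgrowth is the first thing most people would mention, but your timentin already deals with that.

Consider instead what those recipes were chosen to do. A method perfected for the untreated majority of cells carries no guarantee for a rare group that has been altered and then put under selection. The handbook tells you what ordinary leaves like, and you need shoots from infected cells on kanamycin. Its mixtures may leave those cells as fluorescent callus, and because all use the same auxin, trying each could make the rootstock seem hopeless.

In one cultivar, IBA fails in this way across a range of doses, while the closely related indole-3-acetic acid (IAA) gives a few transgenic shoots. There is no known explanation, and the choice of auxin is better supported than any exact dose.

Let inoculated explants under selection decide your medium. Put 150 each on 2.5 mg/L BA with 0.3, 0.4 and 0.5 mg/L IAA, the middle dose being the likeliest. Keep those steps small, since the useful range may be narrow. Put another 150 on 2.0 mg/L BA with 0.4 mg/L IAA, and the last 50 on a handbook mixture. Spread every treatment over at least four plates and across infection batches. Use the assigned hormones from preculture right through shoot formation, and rank them by independent GFP-positive shoots per inoculated explant.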